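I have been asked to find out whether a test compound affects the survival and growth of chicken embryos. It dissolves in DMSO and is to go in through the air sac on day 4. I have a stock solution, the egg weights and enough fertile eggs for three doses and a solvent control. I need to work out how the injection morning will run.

My instinct is to inject the whole tray and then seal it, but the first eggs would stand blunt end up while I finished. Even a few minutes like that reportedly increases mortality, probably because the young embryo floats just beneath the air sac and meets concentrated DMSO. I could lose controls, and whichever dose waited longest could look toxic.

So I will plan around each egg's time upright after dosing. Solutions, labels, molten paraffin and a rack that holds eggs sideways must be ready first. I will randomise viable eggs and interleave the treatments.

Then I take one egg, disinfect it, drill over the air sac and deposit 20 µl on the intact inner membrane. I seal it and lay it down within seconds, before writing anything or touching another. It stays horizontal in the incubator too.

This advice rests on bench experience, and the size of the penalty is unconfirmed, so I will first compare solvent-injected and uninjected eggs by candling. If the compound later seems inactive, I will measure tissue levels before believing that.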